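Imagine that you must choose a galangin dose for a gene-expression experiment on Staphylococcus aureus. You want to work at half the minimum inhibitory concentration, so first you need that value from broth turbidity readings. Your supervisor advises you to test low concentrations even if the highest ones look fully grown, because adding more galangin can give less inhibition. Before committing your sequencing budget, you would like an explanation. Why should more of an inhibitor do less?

The cause is unsettled. One possibility is that the compound precipitates or aggregates. Flavonols dissolve poorly, and clumping could leave less in solution to act on the cells. It could also create particles that your reader mistakes for bacteria.

What you see is easier to state. In S. aureus broth cultures, galangin stops growth over a narrow span, and at two to four times the minimum inhibitory concentration, the MIC, the turbidity is back. Kaempferol and quercetin do this too. Look only at the top doses and you can miss the very number your expression experiment rests on.

Fortunately, a complete series finds the low-dose activity whichever explanation holds. Results aren't the same in every lab, so run it on the strain you will sequence. Double your way from 8 to 512 µg/mL in triplicate, keeping the solvent constant and including growth controls, solvent controls and a cell-free galangin blank for each dose. At 20–24 hours, read all the wells and subtract the blanks. Then take the lowest concentration that prevents growth, even with cloudy wells above it, and halve that for your experiment.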